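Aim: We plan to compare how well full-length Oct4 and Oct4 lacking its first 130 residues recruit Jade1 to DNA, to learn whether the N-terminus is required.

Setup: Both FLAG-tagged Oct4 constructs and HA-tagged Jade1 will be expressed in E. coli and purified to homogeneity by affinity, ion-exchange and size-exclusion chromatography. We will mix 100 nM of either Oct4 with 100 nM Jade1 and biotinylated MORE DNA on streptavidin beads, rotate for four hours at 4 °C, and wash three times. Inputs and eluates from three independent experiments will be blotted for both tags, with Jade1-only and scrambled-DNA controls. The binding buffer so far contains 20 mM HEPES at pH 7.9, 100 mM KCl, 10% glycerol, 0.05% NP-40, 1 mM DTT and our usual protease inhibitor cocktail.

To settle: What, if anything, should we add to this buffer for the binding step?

With only two purified proteins and DNA in the tube, most of the usual additives would have nothing to act on. Phosphatase and deacetylase inhibitors protect modifications in cell extracts, but our proteins come from E. coli and have been through three columns. That purification also makes nuclease carryover unlikely, and nothing in the binding reaction should need ATP or magnesium.

At 100 nM, some protein could end up on the tube wall or the bead surface over four hours, which is the argument for BSA. However, we already have 0.05% NP-40 to limit sticking, and the glycerol and salt should help keep both proteins soluble. Jade1 that settles on the beads or binds the DNA by itself will appear in the Jade1-only control, while binding that doesn't depend on the MORE sequence will appear with scrambled DNA. We therefore have no reason yet to add a blocker or competitor DNA, and a competitor could draw away some of the protein we want to measure.

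The truncated Oct4 could also stay in the supernatant or wash off more readily, making it look like a poor recruiter. It retains the POU domain, so we expect it to bind, and the FLAG blot of the eluates lets us judge Jade1 recovery against the Oct4 actually retained. Oxidation of Oct4 could weaken DNA binding too, but 1 mM DTT should last comfortably through four hours in the cold.

That leaves the zinc in Jade1's PHD fingers. Folded fingers generally hold their zinc tightly, so we wouldn't expect this buffer to strip it, and extra zinc could promote aggregation. The one plausible route for losing it is a strong chelator brought in with the protease inhibitors, since some cocktails contain EDTA.

We can be fairly confident that the buffer needs nothing added. We should confirm that our usual cocktail is the version without EDTA, then run the binding step as written.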